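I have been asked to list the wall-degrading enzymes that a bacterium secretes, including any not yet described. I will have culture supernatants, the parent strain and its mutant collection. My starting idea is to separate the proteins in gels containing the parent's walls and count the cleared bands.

That count could run short. In *E. faecalis* JH2-2, parental walls miss AtlE, whereas autoclaved cells of a poorly cross-linked mutant reveal it. I can't assume cross-linking is responsible, since preparation and renaturation might explain it, but I should check for a similar gap here.

Acid stripping helps some enzymes in suspension yet abolishes AtlE digestion, so I mustn't strip everything. I'll autoclave parental cells and a poorly cross-linked mutant of the same background, cast each both stripped and unstripped, and renature all four gels for 72 hours.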